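A cellulose chemist would naturally assume that an hour in strong sulfuric acid prepares any powder for sugar analysis. Some coarse, agglomerated grades stay partly undissolved, however, probably because acid enters them slowly, and glucose reads low. What I take from this is that an assay can report only the accessible portion, however well its replicates agree.

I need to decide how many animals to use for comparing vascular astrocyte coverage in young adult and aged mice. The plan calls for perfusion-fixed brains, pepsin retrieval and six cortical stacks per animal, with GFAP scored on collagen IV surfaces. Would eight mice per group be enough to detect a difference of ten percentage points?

Those surfaces also depend on penetration. My antibody is the acid, and a thickly ensheathed vessel might be the coarse particle. Losing such vessels would lower coverage, perhaps more at one age, and extra mice would only make the wrong difference more precise.

In adult rat brain, GFAP-rich segments often show little collagen IV, even when healthy and pepsin-treated. Restricted access is unproven, and I can only suspect the pattern in mice. The chemist can mill the powder, but I need an independent vessel label.

Before fixing numbers, I'll pilot both ages with a cold dextran–acrylamide cast, since tomato lectin can miss over a third of vessel area and fluorescent gelatin can lower GFAP-positive area. I'll confirm continuity and preserved GFAP, calculate coverage for all segments and for collagen-positive ones alone, and size the groups from between-animal variation in the cast-based values.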